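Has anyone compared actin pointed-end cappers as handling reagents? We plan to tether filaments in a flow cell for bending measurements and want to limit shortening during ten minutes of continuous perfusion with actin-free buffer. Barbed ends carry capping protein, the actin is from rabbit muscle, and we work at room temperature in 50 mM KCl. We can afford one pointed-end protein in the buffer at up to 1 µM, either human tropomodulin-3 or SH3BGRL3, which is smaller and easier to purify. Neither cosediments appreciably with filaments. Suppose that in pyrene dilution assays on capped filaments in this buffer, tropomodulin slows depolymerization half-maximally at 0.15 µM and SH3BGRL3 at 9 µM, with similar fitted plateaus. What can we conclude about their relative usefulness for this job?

With the barbed ends capped, most shortening should come from the pointed ends. A bare pointed end loses a few tenths of a subunit per second, so over ten minutes we expect to lose roughly half a micrometre. The question is how much of that each protein prevents at a concentration you can afford.

Treat the inhibition as simple saturation. At 1 µM, tropomodulin gives 1 divided by 1.15, or about 87 percent of its maximal effect. SH3BGRL3 gives 1 divided by 10, or 10 percent. Similar plateaus make these figures comparable, and SH3BGRL3 would need about 60 µM to catch up.

Does the lack of cosedimentation undermine this? Pelleting works well for proteins that bind along a filament. An end binder has about one site per thousands of subunits, so an almost empty pellet is expected even for a good capper.

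Next, consider whether a cuvette result carries over to a flow cell. Perfusion would strip away a capper loaded only once, but yours is in the buffer, so departing molecules are replaced. Tropomodulin caps much more tightly with tropomyosin, but your value already describes your filaments in your buffer. Tropomodulin-3 can also bind monomers, which complicates steady-state assays, but sequestration would not explain slower loss after dilution, and the flow removes monomers anyway. Neither protein appears to coat the filament, so there is little reason to expect altered stiffness. None of these differences overturns the comparison.

Use tropomodulin-3 at 1 µM throughout the perfusion. If the plateau represents nearly complete inhibition, I expect about sevenfold less shortening than with SH3BGRL3, which should be barely better than buffer alone. A partial plateau would shrink that advantage without reversing it. As a single check, compare filament lengths at the start and end of your first run. I am very confident of the ranking under these conditions and less sure of the absolute loss, but easier purification cannot make up for a sixtyfold gap in potency.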